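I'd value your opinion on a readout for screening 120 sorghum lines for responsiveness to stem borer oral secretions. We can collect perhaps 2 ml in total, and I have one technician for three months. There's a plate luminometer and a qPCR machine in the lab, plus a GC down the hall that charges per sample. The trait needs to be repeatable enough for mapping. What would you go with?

I'd go with leaf disc ROS on the luminometer, provided it passes a two-week pilot using under 0.5 ml.

1. Pool the secretions and freeze single-use aliquots at −80 °C.
2. Crude armyworm secretions can quench luminol and hide the burst, and yours might too. Without discs, compare 2 µM H2O2 in working-strength secretion and water. If the secretion dims it, dialyse (3.5 kDa cut-off) and recheck the retained fraction. You'd then be mapping responses to large elicitors only.
3. Test ten diverse lines on three days at 1:20, 1:50 and 1:100, with water and flg22 controls. Rest discs overnight, use L-012 with peroxidase for sensitivity, and initially read for five hours.
4. If rankings repeat, screen three independent sowings with four treated discs per line, matched water controls and common check lines on each plate. At 1:100 in 100 µl, that takes 1.44 ml, so stronger doses need smaller volumes or fewer discs.

If ROS is unreliable, switch to qPCR of one or two induced defence genes, comparing wounding plus crude secretion with wounding plus water. Save the GC for checking volatiles in the extreme lines.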